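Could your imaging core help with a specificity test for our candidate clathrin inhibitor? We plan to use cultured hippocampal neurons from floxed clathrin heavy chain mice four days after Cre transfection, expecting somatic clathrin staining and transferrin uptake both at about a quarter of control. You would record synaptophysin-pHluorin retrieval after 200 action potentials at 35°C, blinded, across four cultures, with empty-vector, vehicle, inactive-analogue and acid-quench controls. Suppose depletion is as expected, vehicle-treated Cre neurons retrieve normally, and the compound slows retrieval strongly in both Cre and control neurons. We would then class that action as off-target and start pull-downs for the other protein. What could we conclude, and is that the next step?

Your controls would make the slowing itself convincing. Acid quench separates retrieval from reacidification, vehicle and empty vector cover solvent and transfection, and the inactive analogue argues against some general chemical effects, although it could have lost activity at any target. The harder step is treating the Cre neurons as though their synapses had no clathrin to inhibit.

Staining and transferrin uptake report on the soma and dendrites, whereas pHluorin reports on boutons. Clathrin is concentrated in terminals and reused locally, and after gene excision the existing protein has to decay. Four days could leave boutons with much more than a quarter of their supply. Even a true quarter might sustain retrieval after 200 action potentials, since receptor uptake and vesicle recycling need not become limited at the same level, although results on this differ between labs.

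Normal retrieval in the Cre neurons therefore has two readings. Retrieval at 35°C may be largely clathrin-independent, which is plausible and would point towards another target. Alternatively, the remaining clathrin may be doing the job, in which case a perfectly specific inhibitor would slow both groups, just as you describe. Greater sensitivity in the Cre neurons might hint at this, but one strongly inhibitory dose could conceal it. More cultures would not separate these explanations.

You could conclude that the compound slows retrieval and that its effect survives partial depletion. Calling it off-target would go beyond that, and pull-downs could cost months, because they will yield binding proteins whether or not another target explains the effect.

We would gladly do the imaging, but I would hold the pull-downs and extend the time after Cre, as far as neuronal health allows, measuring clathrin in the transfected boutons themselves. If it approaches background, retrieval persists and the compound still slows it, start the pull-downs. If deeper depletion slows retrieval and the compound adds little, clathrin remains the likely target. If the neurons deteriorate before their boutons are depleted, report specificity as unresolved.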